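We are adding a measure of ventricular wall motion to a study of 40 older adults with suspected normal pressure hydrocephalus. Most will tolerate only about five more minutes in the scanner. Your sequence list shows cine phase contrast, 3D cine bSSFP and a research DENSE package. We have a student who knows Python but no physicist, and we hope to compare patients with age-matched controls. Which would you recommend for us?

I'd choose the 3D cine bSSFP, which shows the ventricular walls clearly and runs without a physicist. Try 1.2 to 1.5 mm isotropic, 20 phases and pulse gating, aiming for four minutes.

- Have your student track the walls with phase-based optical flow, first testing it on known subvoxel shifts in both large and small ventricles, since anatomy could bias the group comparison.
- Use one voxel size for both groups, and save time by trimming coverage. Voxels above about 1.8 mm can inflate the estimated motion, possibly by mixing wall and CSF signal.
- Scan five volunteers twice to check repeatability, and pad heads firmly, because the motion is only about a tenth of a millimetre.

DENSE measures tissue displacement more directly, but I'd pick it only if a collaborator can handle setup and processing. Phase contrast is the simplest fallback if tracking proves unreliable, though it would normally give you aqueductal CSF flow instead of wall motion.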